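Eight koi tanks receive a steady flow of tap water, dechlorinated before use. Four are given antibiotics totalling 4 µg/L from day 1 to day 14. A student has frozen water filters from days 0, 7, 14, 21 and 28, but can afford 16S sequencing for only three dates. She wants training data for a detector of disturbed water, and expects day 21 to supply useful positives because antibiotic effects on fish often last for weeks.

**Which dates should she sequence?**

Day 14 comes first, from both groups, because a low-dose shift may need two weeks to become clear. Day 0 comes next. She can then choose day 21 to test fading or day 7 to test early detection.

**Should treated water from day 21 be positive?**

It should provisionally be labelled "no detectable disturbance", with exposure recorded separately. Water can lose its shift within a week while skin remains altered. Pooling days 14 and 21 could leave half her positives resembling controls, encouraging false alarms and recognition of individual tanks.

**How does she settle the labels?**

Within each date, using training tanks only, she runs Bray–Curtis PERMANOVA at equal depth against same-day controls. Positives require treated-to-control distances exceeding control-to-control and baseline distances, and ambiguous sets are omitted. Chance R² averages 1/(n−1), about 0.14 for eight tanks. Holding out a pair leaves three per group, where p cannot fall below 0.1, so effect sizes matter. These timings have thin support, so she should also check whether held-out scores rise and then fall.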